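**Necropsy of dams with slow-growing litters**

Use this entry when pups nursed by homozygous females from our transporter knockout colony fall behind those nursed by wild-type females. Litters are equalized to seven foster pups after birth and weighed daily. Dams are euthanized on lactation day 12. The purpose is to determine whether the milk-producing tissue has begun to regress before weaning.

Collect and fully analyze both the thoracic #3 and inguinal #4 glands from every dam. The customary #4 sample can have normal markers while #3 is involuting, so it cannot exclude involution by itself.

1. Keep a record of pup deaths and suckled teats. An abandoned gland regresses locally, so pup loss may be a cause or a consequence.
2. Expose and photograph all five pairs before removal, while their sizes are easy to compare.
3. Weigh #3 and #4 individually, along with any abnormal gland and the matching control gland. Never pool, swap or reject samples, since a tiny gland may hold the explanation.
4. Fix the left glands and snap-freeze the right in both genotypes. Where sides look unequal, divide each gland between treatments so that sections and extracts represent the same tissue.
5. Before freezing, trim muscle from #3 and cut the lymph node out of #4, because both contaminate extracts.
6. Measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both sites. A diagnosis requires alveolar loss with increased pSTAT3 and cell death and decreased pSTAT5. Casein staining cannot demonstrate milk delivery.
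7. Compare genotypes position by position. The dam is the replicate, since her sections are not independent. Claim a regional effect only after testing whether the #3 minus #4 difference varies with genotype.
8. If #3 is affected, review the teat records and examine it in virgin and late-pregnant females, because it may never have developed fully.
9. Name the examined positions in your report, since negative findings apply only to them. Two normal positions strengthen the case for studying milk composition, ejection and maternal care.

Support for this practice is limited, and the mechanism is unknown. Do not assume that #3 always suffers more. Let the paired samples show what happens in this colony.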